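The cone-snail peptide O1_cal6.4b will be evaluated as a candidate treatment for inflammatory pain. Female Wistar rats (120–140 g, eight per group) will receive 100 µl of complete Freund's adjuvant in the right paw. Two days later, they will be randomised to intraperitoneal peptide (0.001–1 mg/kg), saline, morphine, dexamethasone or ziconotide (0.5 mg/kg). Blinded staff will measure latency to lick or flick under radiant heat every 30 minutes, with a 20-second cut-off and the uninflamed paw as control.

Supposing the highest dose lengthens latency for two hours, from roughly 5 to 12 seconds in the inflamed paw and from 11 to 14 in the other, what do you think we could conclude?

The inflamed paw gains 7 seconds and the uninflamed paw gains 3, narrowing the gap from 6 seconds to 2. Both remain well below the cut-off, so a ceiling is unlikely to explain the convergence.

Because the uninflamed paw also changes, sedation or motor impairment deserves consideration: licking and flicking require movement, and conopeptides can affect neuromuscular function. However, a uniform 3-second delay would bring the inflamed paw only to 8 seconds, and proportional slowing would bring it to about 6.4. Reaching 12 would require impairment that dominates response time in both paws, which is less likely than reduced heat sensitivity. Milder impairment could still account for the contralateral change.

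A fall in skin temperature, through altered blood flow or body temperature, could also delay responses to radiant heat, especially in a warm, inflamed paw. Explaining a more than doubled latency would probably take several degrees of cooling, making this more plausible as a contributor than as the whole cause.

Provided saline-treated rats remain near baseline, the likeliest conclusion is that 1 mg/kg reverses inflammatory heat hyperalgesia for about two hours in female rats, restoring roughly normal latency, with a smaller effect on the uninflamed paw. This supports further development, but does not establish an inflammation-specific action, reduced inflammation or a ziconotide-like mechanism. Rotarod or grip testing and paw temperature measurements at that dose are needed before describing it as analgesia free of motor or vascular effects.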